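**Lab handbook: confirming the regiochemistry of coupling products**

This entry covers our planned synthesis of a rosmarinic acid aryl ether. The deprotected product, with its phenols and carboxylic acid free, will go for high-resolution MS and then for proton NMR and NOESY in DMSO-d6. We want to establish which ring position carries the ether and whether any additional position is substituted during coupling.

1. Compare the C–H integrals with the formula, less OH and COOH. Salvianolic acid O conceals an aromatic and an oxymethine proton in this solvent, mimicking extra ring substitution, though our ether need not behave alike.
2. If the count is low, add a few microlitres of D2O to the same tube and repeat with the same parameters. This restores both of salvianolic acid O's signals.
3. Recount with broad peaks included, since those two return as broad singlets.
4. Approve the regiochemistry only when the count balances and NOESY places the ether.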